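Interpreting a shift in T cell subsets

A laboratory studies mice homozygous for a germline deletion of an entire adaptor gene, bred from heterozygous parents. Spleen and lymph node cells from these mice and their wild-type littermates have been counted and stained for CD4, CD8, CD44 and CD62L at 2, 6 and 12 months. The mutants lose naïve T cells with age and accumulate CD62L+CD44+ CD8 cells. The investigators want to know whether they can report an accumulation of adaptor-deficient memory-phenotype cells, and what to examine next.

They can report it. This pattern needs a different first reading when a gene is removed by CD4-Cre, which leaves a few thymocytes undeleted. If the mutants fare poorly, those few cells multiply, become CD44-high and can refill either the CD4 or the CD8 compartment, even in young mice with normal CD44-high frequencies. Naïve and CD44-high cells of both lineages must then be sorted and genotyped, because an undeleted population indicates that the mutants failed to persist or compete.

Here the deletion was inherited from both parents. No T cell ever had an intact copy, so the accumulating cells are mutant. Routine genotyping of each animal is sufficient, and the analysis proceeds in the ordinary way.

1. Calculate absolute numbers at each age by multiplying each organ's live cell count by the subset's fraction of live cells. Percentages alone can rise simply because naïve cells have disappeared.
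2. Compare mutants with littermates of the same age, treating CD4 and CD8 cells separately. Within each lineage, distinguish naïve, CD62L−CD44+ and CD62L+CD44+ cells.
3. Investigate the naïve loss in young mice with a 14-day BrdU pulse and a 60-day chase. The appearance and subsequent decline of labeled naïve cells help separate reduced production from poor persistence.
4. Transfer dye-labeled naïve cells of each genotype into Rag-deficient hosts. Check homing at day 2 and division at days 4 to 7. If the mutants divide well, expansion in response to lymphopenia is a plausible source of the CD44-high cells.

The report should state that adaptor-deficient mice lose naïve T cells and accumulate memory-phenotype CD8 cells. Altered differentiation and homeostatic expansion both remain possible explanations. Because every tissue lacks the gene, the counts alone do not establish that the effect is intrinsic to T cells.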